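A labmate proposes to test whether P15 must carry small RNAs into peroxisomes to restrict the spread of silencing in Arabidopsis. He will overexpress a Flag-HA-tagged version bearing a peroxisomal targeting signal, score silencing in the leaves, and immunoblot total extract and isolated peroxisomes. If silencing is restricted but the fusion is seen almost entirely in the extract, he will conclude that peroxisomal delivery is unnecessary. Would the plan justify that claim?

No, because the claim requires plants in which delivery is absent, and his blot cannot establish that. Tagged P15 can bring small RNAs into the peroxisomal fraction while being barely visible there, even to an antibody against P15, and while total extract is full of it. He could be dismissing delivery using plants in which it is happening.

He should add a line expressing the fusion without the signal and purify peroxisomes from both lines together, checking for similar hydroxypyruvate reductase levels. The essential step is to probe those fractions for a known cargo that is present in both lines' total RNA. He should also load more peroxisomal protein for the fusion than for the marker, settling the amount with a loading series.

If neither protein nor cargo is detected, import is unproven, and he should base no mechanism on it. If cargo arrives only with the signal, he should keep the line as one that delivers, and test his question by comparing its silencing with that of the line lacking the signal.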